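One sharp band on a western blot can conceal two proteins. A nanobody that recognises paired histones H2A and H2B stains cell extract, probably because they reunite on the membrane. Offered either purified histone alone, it leaves the lane blank, and its real target is dismissed.

The protein Bcl-xL presents a similar difficulty. Purified without its membrane anchor, it folds properly but can fail to inhibit a calcium channel, possibly because the anchor normally positions it. In both cases, a sound reagent fails because the test omits something that ordinarily accompanies it.

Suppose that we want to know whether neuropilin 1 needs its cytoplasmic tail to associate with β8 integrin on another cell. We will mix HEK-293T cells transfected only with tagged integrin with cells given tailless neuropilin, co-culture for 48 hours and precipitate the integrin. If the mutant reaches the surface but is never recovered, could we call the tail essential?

The deletion is deliberate, but the design also leaves out something else. Like the solitary histone, the integrin lacks a companion, and good surface staining reassures us no more than good folding does for Bcl-xL. In these cells, β8 detectably captures a neighbour's neuropilin only when neuropilin is transfected alongside it. Even intact neuropilin would be missed, so the tail would be blamed without evidence.

Unlike histones in a lane, the components must be restored to a particular side. Transfect the bait cells with integrin plus full-length neuropilin carrying one tag. Mix them with neighbours expressing either full-length or tailless neuropilin carrying a second tag, and blot for that second tag. Include no-bait, empty-vector neighbour and combined-lysate controls. Implicate the tail only if, at comparable expression, the full-length version comes down and the mutant does not.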